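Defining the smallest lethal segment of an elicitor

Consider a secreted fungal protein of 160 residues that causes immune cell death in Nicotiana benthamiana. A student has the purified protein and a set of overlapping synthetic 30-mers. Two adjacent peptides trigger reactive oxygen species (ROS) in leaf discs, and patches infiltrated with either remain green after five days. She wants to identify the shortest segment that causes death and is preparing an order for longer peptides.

The telling detail is that every fragment that failed to kill was a free peptide. Such a peptide can trigger ROS without visible death while the identical segment kills as a carrier fusion. Ordering longer peptides could therefore inflate the minimum or suggest a second epitope that does not exist. Use peptides for ROS and fusions for death.

1. Define the core by ROS. Screen the 30-mers in a luminol assay at 1 µM, retesting negatives at 10 µM. Trim the overlap between active peptides and compare half-maximal concentrations (EC50).

2. Express the core, the core with four native residues on each side, and stepwise truncations in E. coli behind an N-terminal His tag and maltose-binding protein (MBP). Purify on nickel resin and leave the carrier attached.

3. Titrate the full-length protein from about 1 nM to 1.5 µM. Choose one molarity for all fusions, well above the EC50 for death. For an EC50 near 20 nM, 1 µM is suitable.

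4. Infiltrate the fusions, with identically purified MBP and the full-length fusion on each leaf. Include the free core beside its exactly matching fusion. Score on days two to five in three independent experiments.

5. Accept a segment as inactive at that dose only when its fusion repeatedly resembles MBP while a longer fusion kills. Verify the insert by mass, since its loss barely shows on a gel.

6. Scan the segment with alanine substitutions, using fusions for death and peptides for ROS. Shared essential residues support one epitope. Confirm that inactivating substitutions abolish both responses in the full-length protein.

State each minimum with its readout, format and dose. An active fusion does not prove that the segment works alone. The format effect is known from one family, with little exactly matched evidence, and its cause is untested. The paired comparison in step 4 shows whether it applies to your protein.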